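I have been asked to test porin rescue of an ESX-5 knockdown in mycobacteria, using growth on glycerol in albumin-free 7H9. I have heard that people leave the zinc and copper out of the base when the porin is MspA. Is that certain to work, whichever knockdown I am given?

For the M. tuberculosis strain with repressible eccD5, yes. Each metal inhibits its MspA version even unrepressed, although wild type with MspA grows normally. In base lacking added zinc, copper, iron and citrate, it roughly matches wild type, repressed or not. Iron is tolerated, but removing only copper would probably fail.

For another knockdown, I need to compare unrepressed porin and vector strains in both media under matched antibiotics. I will keep standard base if the porin strain keeps pace, and omit both metals if it lags only in standard base.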